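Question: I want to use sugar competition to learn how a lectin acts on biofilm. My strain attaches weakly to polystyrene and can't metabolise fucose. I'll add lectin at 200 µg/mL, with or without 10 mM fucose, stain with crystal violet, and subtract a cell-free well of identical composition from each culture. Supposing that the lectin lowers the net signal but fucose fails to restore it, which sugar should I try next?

Best answer: Any rescue experiment depends on the drop being real, and yours would be calculated by borrowing a number from wells with nothing growing in them. Identical ingredients don't guarantee identical backgrounds. When cells change what becomes of an ingredient, the subtraction records that change as a biological effect.

Lectin probably sticks to polystyrene and takes up dye, and bacteria may crowd it off or destroy it. If so, every lectin culture would be docked too much. A sugar that left this background alone would seem not to compete, and you might work through the whole shelf before wrongly announcing inhibition that is independent of sugar binding.

The explanation is unproven, but lectins at this dose can stain sterile wells more than they stain cultures, and subtracting those wells can create the very drop you hope to reverse. Check yours before buying another sugar.

For each sugar condition, plot the unsubtracted readings for lectin culture, buffer culture, sterile lectin and sterile buffer. Make sure that the buffer culture clearly exceeds sterile buffer, or there is too little film to inhibit. Then take sterile buffer from both cultures and test their difference over independent experiments, showing the sterile lectin signal alongside as interference. If lectin cultures are still clearly lower, extra dye retention can't explain it, and other sugars are worth trying. If the drop vanishes, report no detectable change in staining.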